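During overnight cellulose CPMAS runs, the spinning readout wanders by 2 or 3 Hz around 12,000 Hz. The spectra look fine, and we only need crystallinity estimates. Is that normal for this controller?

Yes, that's normal. MAS controllers typically hold the rate to within a few hertz, and 2 or 3 Hz at 12,000 Hz is only about 0.02%. Small changes in supply pressure and room temperature overnight are enough to cause it.

It won't affect your crystallinity estimates. The isotropic peaks don't move with spinning rate, and the first sidebands move by only those same few hertz, against cellulose lines that are tens to hundreds of hertz wide. The CP match is kilohertz wide with a ramp, so it won't notice either. I'd only look at the air supply, cap and rotor marking if the wander grew to tens of hertz or you saw sudden jumps.

Keep running as you are. For comparable numbers, use the same contact time (usually 1 to 2 ms), recycle delay and moisture content across samples, and process them identically. The usual estimate is the crystalline C4 area, about 86 to 92 ppm, divided by the total C4 area, about 80 to 92 ppm. Baseline correction and where you place that boundary will matter far more than the spinning.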